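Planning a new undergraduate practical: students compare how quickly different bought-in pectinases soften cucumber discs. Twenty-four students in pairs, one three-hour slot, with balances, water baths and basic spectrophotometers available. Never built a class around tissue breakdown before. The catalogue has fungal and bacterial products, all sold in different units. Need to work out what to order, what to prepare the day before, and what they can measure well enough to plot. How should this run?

Have students plot the percentage of disc mass remaining on a sieve against time, which needs only balances.

Order two Aspergillus pectinase blends and one bacterial pectate lyase, checking that the pack sizes cover about 250 mL of working solution each, plus pilots. Supplier units aren't comparable, so compare by product dose or cost, each in its preferred buffer. Check the pH optima on the datasheets and have students label each curve with its pH, since one shared buffer would partly rank the products by how well it suits them.

- A week ahead, find doses that remove about half the mass in an hour. Start fungal liquids at 0.5, 2 and 5% in 50 mM citrate, pH 4.5, and try tenfold dilutions of the lyase in 50 mM Tris, pH 8.5, with 1 mM calcium chloride.

- The day before, prepare buffers and labelled tubes. Dilute enzymes and cut discs on the morning of the class, 10 mm wide and 2 mm thick, avoiding skin and seeds.

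- Give each pair three enzyme tubes and both buffer controls, each holding five weighed discs in 15 mL at 40 °C.

- Every 15 minutes for 90 minutes, students shake ten times, strain, blot, weigh and return the discs to their liquid. Stagger the starts, and pool class data for error bars.

If the pilot shows softening without mass loss, measure the load needed to crush a disc instead, using fresh discs per time point. Buy liquids where possible, because enzyme dust is a respiratory sensitiser.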